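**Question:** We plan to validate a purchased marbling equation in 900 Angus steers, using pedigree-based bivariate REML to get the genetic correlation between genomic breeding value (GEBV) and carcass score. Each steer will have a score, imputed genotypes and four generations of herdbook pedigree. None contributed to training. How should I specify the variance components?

**Best answer:** One of your traits is fully heritable in theory, which invites you to impose a value you could estimate. If an imposed value is wrong, the free parameters bend to compensate. Molecular energy models given the wrong single-atom energies, for instance, pass ordinary tests yet can predict a drop where a barrier belongs, probably because their fitted interactions are distorted.

Here, a zero GEBV residual would count any noise as genetic variance, which should understate accuracy. Omitting a positive residual covariance should overstate it. Either could misjudge your purchase.

With imputed genotypes and recorded pedigrees, estimated GEBV heritability can be as low as 0.4, probably through errors in both. So fit the GEBV alone as mean + animal + residual for starting values. Then estimate both residual variances and, since your steers have both records, the residual covariance. Report GEBV heritability and standard errors beside the accuracy.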